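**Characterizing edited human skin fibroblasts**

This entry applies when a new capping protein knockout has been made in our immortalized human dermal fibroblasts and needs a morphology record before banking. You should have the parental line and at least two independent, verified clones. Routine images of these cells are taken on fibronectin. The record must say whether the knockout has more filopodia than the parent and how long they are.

1. **Prepare three surfaces.** Use bare glass, poly-L-lysine (0.01% for 30 minutes, then water rinses) and fibronectin (20 µg/mL for one hour). This step matters most. Fibronectin can conceal extra filopodia in knockout fibroblasts, so the two weakly adhesive surfaces are the main test. Increased membrane tension is the suggested cause, but this is unproven.

2. **Seed every line sparsely on every surface.** Parental cells also respond to substrate, so each surface needs its own baseline.

3. **Hold serum constant and pilot the timing.** Try 3, 6 and 18 hours, and choose the earliest point at which all lines are attached and parental spreading is stable. Serum proteins and secreted matrix can make glass more adhesive. These times and the poly-L-lysine recipe are only starting points.

4. **Fix for 20 minutes in prewarmed 4% paraformaldehyde.** Pipette slowly, because poorly attached knockouts wash away easily.

5. **Label with phalloidin and project confocal stacks.** A single plane misses raised filopodia. Check for saturation, since knockouts may hold several times more filamentous actin.

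6. **Count filopodia per cell and measure them from edge to tip.** For both measures, subtract the parental mean from each clone's mean within a surface. Compare these differences across surfaces to see whether adhesion changes the answer.

7. **Stain for vinculin.** Enlarged adhesions, together with dense stress fibers and few filopodia, suggest masking. Consult the glass and poly-L-lysine samples before entering a negative.

8. **Record time-lapse movies on the weakly adhesive surfaces.** Filopodia grow outward, whereas retraction fibers are left behind by a withdrawing edge. The two can look alike after fixation.

9. **Write the substrate beside each conclusion.** Support for masking comes from limited work in mouse fibroblasts, and some cell types make abundant filopodia on matrix coatings. Your own comparison must establish whether it occurs in our human line.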